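Dear student,

How can a full organ look empty? In crabs, a molting hormone is stored in small regions of the pericardial organs that are easily torn off during dissection. Assay what you lifted out, and the animal seems to have released nearly all of it.

Lipid chemists meet something similar when they remove fat with hexane. Some ceramides leave in that discarded layer, more so as the methanol beneath gets wetter, probably because it dissolves them less well. Both preparations throw away part of what they were meant to measure.

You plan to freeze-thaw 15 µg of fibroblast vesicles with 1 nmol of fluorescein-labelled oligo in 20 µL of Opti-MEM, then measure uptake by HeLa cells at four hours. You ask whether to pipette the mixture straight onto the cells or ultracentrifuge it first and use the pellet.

Spinning creates a discard too, and any target in it goes uncounted. Whatever stays outside your resuspended pellet is your torn tissue or your hexane, so delivery would read low. Chemists can live with a partial loss, but you might have nothing left to measure.

At this scale, a single spin can wipe out nearly all vesicle-associated signal, probably through poor vesicle recovery. So, unless you have verified recovery, take your first option. Put everything on about 100,000 cells in a final 250 µL, and subtract the fluorescence of cells given 4 µM free oligo, which matches your whole input.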